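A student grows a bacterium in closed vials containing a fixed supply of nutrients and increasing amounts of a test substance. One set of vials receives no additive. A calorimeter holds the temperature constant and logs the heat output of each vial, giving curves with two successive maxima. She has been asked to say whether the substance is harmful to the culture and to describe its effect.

**How does a culture generate these curves?**

Growing cells release heat, so total heat H follows biomass made and food used, while power P follows growth. Power climbs as cells multiply and drops as a nutrient dwindles. A metabolic switch can then begin another phase with its own sensitivity.

**Would equal early growth rates show that the substance is harmless?**

No. They say nothing about the second phase. They also blend maximal rate with nutrient saturation, so a gain in one can conceal a loss in the other.

**What should she calculate?**

She should draw P against H and fit each phase, excluding transitions and tails, with P = r0·H·(H0 − H)/(H0 − H + Hf), counting H from the start of growth. This yields the maximal rate r0, exhaustion heat H0 and half-saturation constant Hf, provided the peak lies well past H0/2. She should then give each phase two coordinates: x = Hf,untreated/(Hf,untreated + Hf,treated) and y = x·r0,treated/r0,untreated. Both equal 0.5 when neither parameter changes. A smaller x signals reduced apparent affinity, and y/x below 1 signals a reduced maximal rate.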